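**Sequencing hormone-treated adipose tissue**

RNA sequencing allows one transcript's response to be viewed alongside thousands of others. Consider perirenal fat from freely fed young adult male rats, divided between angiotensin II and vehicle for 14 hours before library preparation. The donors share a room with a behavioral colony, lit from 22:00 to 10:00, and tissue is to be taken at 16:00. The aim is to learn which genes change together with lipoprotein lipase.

Read counts reflect both the treatment and the tissue's readiness to respond when it was removed. Here, 16:00 is mid-dark, when lipoprotein lipase suppression can be absent even in feeding animals, probably because the signaling enzyme phospholipase C β4 is scarce. Deeper sequencing cannot recover a response that never occurred. Harvest from fed donors about six hours after lights-on, either at 04:00 in this room or after full acclimation to a more convenient cycle. This window is provisional and may not suit other genes, so compare both harvest times by qPCR before making libraries.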